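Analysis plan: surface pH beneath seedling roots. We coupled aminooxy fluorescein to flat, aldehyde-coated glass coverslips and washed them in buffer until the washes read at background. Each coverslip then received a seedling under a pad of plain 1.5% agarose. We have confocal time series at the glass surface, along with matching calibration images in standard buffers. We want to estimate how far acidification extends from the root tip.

The buffer washes are adequate for this preparation. When agarose itself is labeled, it can retain unreacted dye through weeks of aqueous washing. It then needs dissolution in DMSO, acetone precipitation and an overnight acetone soak, followed by a photobleaching check for mobile dye in the recast gel. Here, coupling took place on nonporous glass, which was washed before any agarose was present. We will therefore subtract background, fit the calibration curve, convert intensities to pH and plot pH against distance from each root tip.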